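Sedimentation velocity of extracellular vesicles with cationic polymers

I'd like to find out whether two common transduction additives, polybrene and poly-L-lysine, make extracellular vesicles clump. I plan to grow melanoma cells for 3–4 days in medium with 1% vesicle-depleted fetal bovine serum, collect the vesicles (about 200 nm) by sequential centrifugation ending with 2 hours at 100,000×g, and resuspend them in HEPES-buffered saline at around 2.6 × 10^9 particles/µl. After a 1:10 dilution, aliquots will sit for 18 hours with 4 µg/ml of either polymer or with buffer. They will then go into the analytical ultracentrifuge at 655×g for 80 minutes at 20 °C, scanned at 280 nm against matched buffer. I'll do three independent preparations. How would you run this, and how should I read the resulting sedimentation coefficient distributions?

Run it as planned, and read clumping as a shift towards higher sedimentation coefficients, or a new fast tail, relative to the buffer aliquot from the same preparation.

The low speed suits these particles. Assuming a density of 1.10–1.15 g/ml, a 200 nm vesicle sediments at roughly 2,000–3,500 S and travels about 6–10 mm in your run. Much of the 280 nm signal will be scattering, which still tracks the boundary well.

Resuspend the pellets gently, run all three conditions together, and scan frequently from the start. Fit a model such as ls-g*(s), since diffusion is negligible, and compare the median coefficient and the fraction above a fixed cutoff across the three paired preparations.

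Expect a broad control peak. Doublets move roughly 1.4 times as fast as single vesicles, so they will probably appear as a shoulder. Very large clumps may pellet before scanning begins, so also compare starting signals. Because scattering depends on size, report peak areas as fractions of signal rather than fractions of vesicles.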